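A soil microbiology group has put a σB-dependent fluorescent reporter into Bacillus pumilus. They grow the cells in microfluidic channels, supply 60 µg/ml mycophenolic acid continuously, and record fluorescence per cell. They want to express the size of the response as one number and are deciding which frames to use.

Write a sustained response as F(t) = B + A·f(t), where B is baseline, A is amplitude, and f rises from zero to one. Subtracting B recovers A only when f approaches one.

In B. subtilis, 40 µM CCCP reaches half-maximum in about 20 minutes, then subsides. This mycophenolic acid dose needs roughly 190 minutes and stays high, so even a three-hour reading gives only about A/2.

Timing may differ in B. pumilus. Record at least 10 hours, find where (mean − B)/(maximum − B) stays above 0.9, average four to six flat frames there, and subtract B.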